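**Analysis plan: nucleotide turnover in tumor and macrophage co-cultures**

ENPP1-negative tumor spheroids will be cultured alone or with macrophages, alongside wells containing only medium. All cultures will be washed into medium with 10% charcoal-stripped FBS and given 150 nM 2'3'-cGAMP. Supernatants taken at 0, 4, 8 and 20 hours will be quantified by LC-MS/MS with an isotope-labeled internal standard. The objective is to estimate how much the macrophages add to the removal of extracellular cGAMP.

**Expected baseline.** We expect medium-only and spheroid-only wells to remain near 150 nM throughout. A steep background decay would suit ordinary FBS, but charcoal-stripped FBS can lack cGAMP hydrolase activity despite retaining most of its protein. Building that decay into the analysis would assign macrophage-driven loss to the serum and set the calibration range too low.

**Calibration.** Standards will extend above the full input concentration. Late control samples will be prepared exactly like time-zero samples, without enrichment. Lower standards will cover the co-cultures, since macrophages can express ENPP1.

**Serum qualification.** Because stability has been described for only one commercial serum, we will first confirm near-complete overnight recovery without cells. A lot showing substantial loss will be replaced.

**Estimates.** Recovery will be each concentration divided by that well's initial value. Total cell-dependent loss will be 1 − (culture recovery/medium-only recovery). The additional loss with macrophages will be 1 − (co-culture recovery/spheroid-only recovery).

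**Attribution.** We will ascribe loss to cellular ENPP1 only after excluding carryover of ordinary serum and confirming that an ENPP1 inhibitor, added 30 minutes before cGAMP, restores recovery.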